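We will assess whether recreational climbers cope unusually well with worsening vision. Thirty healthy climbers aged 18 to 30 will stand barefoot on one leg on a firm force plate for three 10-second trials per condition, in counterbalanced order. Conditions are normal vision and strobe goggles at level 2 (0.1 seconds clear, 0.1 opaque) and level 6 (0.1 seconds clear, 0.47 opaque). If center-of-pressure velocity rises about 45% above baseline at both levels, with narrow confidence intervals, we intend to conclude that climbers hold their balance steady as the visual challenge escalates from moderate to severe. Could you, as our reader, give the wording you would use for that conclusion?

The quantity being varied is the visual information available for balance. At level 2, the lenses are clear half the time and deliver five glimpses per second. At level 6, they are clear about 18% of the time and deliver fewer than two. The settings clearly differ physically, but the proposed conclusion requires that they also differ in difficulty for the postural system.

That step is not assured. Vision stabilises stance largely by signalling small, continuous movements of the scene. Chopping it into 0.1-second glimpses may remove much of that signal already at level 2, and glimpse length is identical at level 6. Longer gaps could then cost little more, while the firm plate and bare foot continue to supply good somatosensory information. Any healthy adult might therefore show a rise followed by a plateau. Without non-climbers, this explanation cannot be separated from special skill, and without an eyes-closed condition, it is unknown how much visual benefit remains to be lost.

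The measurement itself is less troubling. Counterbalancing spreads practice and fatigue across conditions, and three short trials give a reasonable estimate of mean velocity. Excluding trials with a foot touchdown could flatter the harder setting, but no such exclusions are described. Narrow intervals would make a large hidden difference unlikely, although they would say nothing about its absence being peculiar to climbers.

Finally, a 45% rise is a substantial change from baseline, so steadiness describes only the comparison between the two settings.

The wording supported with confidence is: "In recreational climbers, stroboscopic vision increased center-of-pressure velocity by about 45% at both settings, with little further change at the longer occlusion. This plateau may reflect similar disruption of useful vision by both settings and, without a comparison group, does not establish that climbers cope unusually well with visual loss."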